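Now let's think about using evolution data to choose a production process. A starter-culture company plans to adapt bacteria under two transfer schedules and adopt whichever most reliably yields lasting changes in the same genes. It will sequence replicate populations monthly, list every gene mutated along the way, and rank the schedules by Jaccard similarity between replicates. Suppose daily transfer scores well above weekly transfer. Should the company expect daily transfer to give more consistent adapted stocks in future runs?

That score alone cannot tell them. Mutations seen in just one month, in unshared genes, swell the union but not the intersection. Weekly transfer could score poorly while its lasting changes repeat equally well. Such mutations can decide the comparison in Bacillus velezensis pellicles, so the company should check its own cultures. It should report the gap twice, using all mutations and then only those detected at least twice. A vanishing gap depended on transients, while a similar gap that loses significance suggests less precision. It should choose daily transfer for consistency only if the persistent mutations back that choice.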